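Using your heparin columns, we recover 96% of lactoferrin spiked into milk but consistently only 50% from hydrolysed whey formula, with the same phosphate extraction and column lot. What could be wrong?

Most likely your extraction leaves lactoferrin behind, or peptides and minerals weaken its binding to heparin. Your milk recovery largely clears the column lot and reagents.

First, extract twice with warm 0.2 M phosphate at pH 8 and pool. If recovery stays low, try pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together, to loosen matrix interactions and sequester calcium. Recovery from hydrolysed formula varies between laboratories for unknown reasons, so check either change with spikes.

If neither works, load one fifth as much formula in the same volume, keeping the spike amount unchanged. Alongside, run your usual preparation, save the flow-through and wash, and spike an unspiked formula eluate just before HPLC.

1. If the smaller load restores recovery, suspect binding. Adopt that load if sensitivity allows, or use more resin. Check that extract pH and conductivity match the milk extract, adjust if necessary, and load at about 1 mL/min or less. Desalt the saved fractions and reapply them to a fresh column to confirm breakthrough.

2. If lactoferrin is in neither those fractions nor the eluate, suspect loss with the fat or pellet. Better recovery from a spike added after centrifugation confirms this. Re-extract the solids and pool the extracts.

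3. If the eluate spike also reads low, check whether peptides are distorting the baseline or integration. Lengthen the wash and flatten the gradient.

Subtract the unspiked result throughout, and avoid simply doubling your values. If recovery stays poor, use standard addition before extraction or peptide-based LC-MS/MS, remembering that the latter can also count lactoferrin fragments in the hydrolysate.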